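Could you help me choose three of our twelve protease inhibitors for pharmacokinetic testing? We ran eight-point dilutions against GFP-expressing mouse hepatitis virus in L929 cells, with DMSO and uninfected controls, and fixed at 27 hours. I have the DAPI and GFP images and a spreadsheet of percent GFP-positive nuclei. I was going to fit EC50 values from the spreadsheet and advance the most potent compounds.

Rescore the images before fitting. By 27 hours, dying syncytia can remain attached but lose GFP, so your spreadsheet would call their nuclei uninfected. DMSO wells probably suffer most, which could distort every EC50.

Detect syncytia as clusters of DAPI nuclei regardless of GFP, checking cutoffs against hand-marked examples and equally dense uninfected wells. Overlay GFP to see how much was missed. Fit curves to the fraction of nuclei that are green or clustered, counting each once. Report syncytia, GFP area and cell number together, and advance potent compounds that lower the first two while preserving the third.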